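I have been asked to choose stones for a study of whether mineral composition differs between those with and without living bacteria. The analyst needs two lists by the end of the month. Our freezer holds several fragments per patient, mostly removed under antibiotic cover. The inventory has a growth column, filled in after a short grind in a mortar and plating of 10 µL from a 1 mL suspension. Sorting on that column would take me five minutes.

I should reculture by bead beating before assigning either group. One colony here means 100 colony-forming units per mL, so a few survivors locked in grit could produce an empty plate. Brief grinding might put roughly a quarter of positive stones among my controls, blurring any mineral difference. I will give each fragment one 15-second run near 8,000 rpm, with metal beads and 1 mL of sterile buffer in a reinforced tube. Release seems to outweigh killing at that duration. Because the evidence is thin, I will check it against ground portions of equal mass.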